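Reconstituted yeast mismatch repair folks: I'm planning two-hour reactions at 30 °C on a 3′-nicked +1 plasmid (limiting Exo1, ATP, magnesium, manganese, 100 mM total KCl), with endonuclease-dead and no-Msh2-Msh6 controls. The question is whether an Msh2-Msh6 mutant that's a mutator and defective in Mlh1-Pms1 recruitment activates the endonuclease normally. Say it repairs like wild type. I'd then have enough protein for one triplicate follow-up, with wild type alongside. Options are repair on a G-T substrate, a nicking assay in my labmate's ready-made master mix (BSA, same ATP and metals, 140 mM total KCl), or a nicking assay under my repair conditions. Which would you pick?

A mutator that recruits Mlh1-Pms1 poorly yet repairs like wild type would suggest that the reconstituted reaction is forgiving. The endonuclease-dead and no-Msh2-Msh6 controls can establish that repair requires both activities, but not that activation proceeds at a normal rate. Two explanations for a hidden defect would remain. A few incisions over two hours may be enough for repair, especially when Exo1 limits the yield. Alternatively, 100 mM KCl may stabilise a weakened interaction that fails at the higher ionic strength of the cell. The single follow-up should address both if possible.

Repair of a G-T substrate addresses neither. It changes the mispair being recognised while retaining the indirect endpoint and the permissive salt, and nothing stated points to a mispair-specific defect.

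Nicking under the repair conditions removes the downstream steps and gives the tidiest comparison with the first experiment. However, if low salt is compensating for poor recruitment, the mutant will look normal again, and the protein will be gone with the question still open.

The master mix gives the same direct readout at 140 mM KCl, where electrostatic contacts are weaker and mispair-independent nicking tends to be suppressed, making incision more reliant on proper recruitment. Its ATP and metals are unchanged, so differences in manganese-supported activity are not a concern, and BSA is unlikely to affect the two proteins differently. Changing both readout and salt means that a defect could not be assigned to either change alone. That is an acceptable cost, because the question is whether the mutant differs from wild type, which will be run alongside in the same buffer. Higher salt could lower wild-type activity too, but 140 mM is within the usual working range for mismatch-dependent incision.

A deficit there would show that activation is impaired under near-physiological salt, although it would not by itself prove recruitment to be the cause. Equal nicking would be stronger evidence of normal activation than either alternative could supply.

The best choice is the nicking assay in the labmate's 140 mM KCl mix, stopped before wild-type nicking plateaus.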